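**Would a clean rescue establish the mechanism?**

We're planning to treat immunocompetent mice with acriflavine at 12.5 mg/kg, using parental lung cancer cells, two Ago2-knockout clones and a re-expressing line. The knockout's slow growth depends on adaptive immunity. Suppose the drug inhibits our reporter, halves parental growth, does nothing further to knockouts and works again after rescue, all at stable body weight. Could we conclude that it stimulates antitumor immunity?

**Best answer**

All your genetic comparisons vary something inside the cancer cell, although the treatment goes everywhere. Such comparisons can show that an effect needs a target, but they leave open what carries it out, and what else is happening in the animal. A drug therefore doesn't inherit a knockout's mechanism by matching its result.

What you haven't observed is the immune system, which is directly exposed only in the drug arms. You could announce that it was strengthened when it was depleted. Neither steady weight nor unchanged knockout growth excludes that.

Acriflavine can give your whole pattern while cutting tumor leukocytes by about half and retaining its effect in mice without T and B cells. Ago2 deletion roughly triples leukocytes and gives no benefit in such mice. Off-target toxicity might explain the loss, but so might inhibition of host Ago2. The evidence is narrow and other groups' results are mixed, so see whether it holds for you.

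Your results would support only an Ago2-dependent growth effect. To go further, repeat the drug and knockout comparisons in normal and Rag2-deficient hosts together. If treated volume stays near half of control in both, the drug doesn't need adaptive immunity, though innate cells could contribute. Add day-five CD45+ counts per milligram, and claim a shared immune effect only if dependence and infiltration both follow the knockout.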